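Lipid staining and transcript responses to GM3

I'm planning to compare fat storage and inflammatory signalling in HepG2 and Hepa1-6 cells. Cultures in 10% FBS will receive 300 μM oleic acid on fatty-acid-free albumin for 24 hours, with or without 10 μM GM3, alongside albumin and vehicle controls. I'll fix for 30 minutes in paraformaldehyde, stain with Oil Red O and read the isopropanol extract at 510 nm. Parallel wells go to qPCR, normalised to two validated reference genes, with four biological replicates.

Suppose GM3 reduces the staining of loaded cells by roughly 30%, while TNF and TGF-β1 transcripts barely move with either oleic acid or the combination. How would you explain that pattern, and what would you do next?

I'll follow the oleate first. It leaves albumin, enters the cell and is oxidised, exported or stored as triglyceride. Paraformaldehyde leaves the droplets in place, Oil Red O partitions into them, and isopropanol recovers the dye. Could GM3 hold oleate outside the cells? At 10 μM against 300 μM, with abundant albumin present, it is unlikely to sequester enough. Dye left on the plastic also reaches the extract, but a shared background would shrink the percentage difference.

The final absorbance is lipid per well, so I also wonder about cell number. GM3 can dampen growth signalling, but it would need to leave about 30% fewer cells, roughly half a doubling lost in one day. That seems a lot for this dose in 10% serum, although a smaller contribution is possible.

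The flat transcripts don't surprise me. Oleate is readily stored and provokes little stress compared with palmitate, and hepatoma cells make little TNF. Since oleate induced no response, there was no induction for GM3 to suppress.

I would read this as GM3 modestly reducing neutral lipid storage without changing these two transcripts at 24 hours, leaving any anti-inflammatory action untested. Next I would measure triglyceride enzymatically per unit DNA, then follow labelled oleate into cells, triglyceride, oxidation products and medium to find which route changes. For inflammation, I would test GM3 against palmitate or IL-1β, sampling at about 2 to 6 hours as well as 24, and including CXCL8 in HepG2 and Cxcl1 in Hepa1-6.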